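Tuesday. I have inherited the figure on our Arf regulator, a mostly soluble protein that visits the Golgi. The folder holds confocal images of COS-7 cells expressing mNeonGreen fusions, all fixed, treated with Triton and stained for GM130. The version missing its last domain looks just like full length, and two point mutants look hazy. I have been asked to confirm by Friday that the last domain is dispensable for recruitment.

These pictures show me only what survived Triton. If the soluble pool washed away, a truncation retaining a fraction of its binding could still look perfect. The hazy mutants don't reassure me. They might target just as well as the truncation, or have lost real binding during processing.

I need the Golgi's share in living cells. I'll express all four constructs near endogenous levels, with free mNeonGreen as a baseline. I'll label with 1 µM BODIPY TR ceramide–BSA for 30 minutes at 37°C, wash, chase for 30 minutes, and image warm, keeping cytosol detectable and the Golgi unsaturated.

My mask will come from ceramide alone, starting at the mean plus five standard deviations. After subtracting background, I'll divide summed green signal in the mask by the whole-cell sum and multiply by 100. I want 20–30 cells each, from separate transfections, compared against full length.

Not every lab sees the same distortion, so I'll fix parallel dishes to check ours. Until then, my legend says the truncation is detectable at the Golgi after fixation and the domain's role is unresolved.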